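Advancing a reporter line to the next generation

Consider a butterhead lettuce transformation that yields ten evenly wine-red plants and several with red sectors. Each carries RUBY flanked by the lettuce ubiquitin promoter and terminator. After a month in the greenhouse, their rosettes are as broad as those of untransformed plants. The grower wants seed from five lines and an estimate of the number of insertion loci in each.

In such material, color predicts fertility better than vigor does. An evenly deep red plant may thrive and produce yellow pollen but yield only 0–50 selfed seeds, against a normal thousand or more. The defect seems to lie on the male side, so waiting for self-pollination risks losing the line.

The grower should therefore retain all ten, hold the sectored plants in reserve, and sow wild type on several dates. From first bloom onward, wild-type pollen is wiped onto the red plants' stigmas. These heads are tagged and harvested some two weeks later, while others are left to self. Space is allocated after filled seed is counted, since even crossed families number only in the tens.

With k unlinked loci, the pigmented share of a crossed family is 1 − (1/2)^k, and 40–50 seedlings distinguish one locus from two.

Where seed matters more than intense color, the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator are preferable. Few cultivars have been examined, so survival and seed set need checking in each.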